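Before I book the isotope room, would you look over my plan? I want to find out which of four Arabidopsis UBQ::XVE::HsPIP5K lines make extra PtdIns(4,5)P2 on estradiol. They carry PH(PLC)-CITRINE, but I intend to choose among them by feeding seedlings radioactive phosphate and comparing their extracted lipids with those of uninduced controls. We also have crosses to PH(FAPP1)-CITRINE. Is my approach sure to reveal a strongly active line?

Yes, you can rely on it to detect strong activity of this kinase in Arabidopsis seedlings. Induction drives a massive shift from PtdInsP to PtdInsP2, which increases with dose and time, and radiolabeling picks it up. Your PH(PLC) reporter misses that shift, remaining cytosolic in roots even after 48 hours on 0.5 µM estradiol. Whether each of your four insertions expresses well is what the assay will tell you.

1. Set up estradiol and mock treatments for every line. Keep the dose and duration the same across lines, since both affect the size of the shift.

2. Use three replicates per treatment, with three six-day-old seedlings in each. Four lines make 24 samples and need 72 seedlings.

3. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. You will need 240 µCi altogether.

4. Extract the lipids and resolve them by thin-layer chromatography.

5. Quantify PtdInsP and PtdInsP2 with a phosphorimager, and compare each line with its own mock. An active line loses label from the first and gains it in the second.

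6. For visual support, image roots of the PH(FAPP1) crosses after 48 hours on 0.5 µM estradiol or mock. This PtdIns4P reporter lies mainly at the plasma membrane in controls and loses that localization on induction. Record only whether it does so, as its value for ranking lines is unproven.

Describe the outcome as an increase in seedling PtdInsP2. Extracts of whole plants cannot locate the product, so a statement about the root plasma membrane would require further evidence, such as lipid measurements on plasma membrane fractions from roots.

For choosing lines, your plan is sufficient. Book the room, and keep those with a large, reproducible shift, however cytosolic their PH(PLC) looks.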